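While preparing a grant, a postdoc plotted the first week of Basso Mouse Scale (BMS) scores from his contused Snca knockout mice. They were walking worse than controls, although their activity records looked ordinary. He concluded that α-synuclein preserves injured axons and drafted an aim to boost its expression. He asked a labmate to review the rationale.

This aim could push α-synuclein in the wrong direction. Normally active knockouts can fall roughly two BMS points short while sparing more axons, probably because injury exposes insufficient dopamine drive. Drug-free testing cannot distinguish that from damage.

On days 7 and 14, score both genotypes blind, inject the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and rescore after 15 minutes. Brief improvement in knockouts only, with activity unchanged, suggests surviving circuits needing drive. The test is not well established, so include vehicle controls, and count axons before committing to the aim.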